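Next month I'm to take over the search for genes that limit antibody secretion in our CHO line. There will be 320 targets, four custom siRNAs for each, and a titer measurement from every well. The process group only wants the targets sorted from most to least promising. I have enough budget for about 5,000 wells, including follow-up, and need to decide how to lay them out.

My habit would be one siRNA per well, in triplicate, averaged by gene. That consumes 3,840 wells, mostly on remeasuring the same sequences, when disagreement between sequences can be a bigger problem than assay noise. Nobody needs the individual readings, either.

Pooling each set of four and running duplicates would take 640 wells. Pools can rank as reproducibly as averaged singles in some human cell screens, but experience varies by lab and these are hamster cells, so I need my own comparison.

I'll put a plateful of random targets through both formats twice, alongside independent siRNAs from a second supplier. I'll correlate each format with the second supplier's gene averages and bootstrap the gap by resampling genes. Beforehand, I'll write down how much correlation I can afford to lose. If the interval excludes that loss, I pool, and if singles are plainly ahead, I keep them. An ambiguous answer, or almost no correlation for either, means more genes or reference sequences.

Whatever budget remains goes to fresh siRNAs against the targets that raise titer most.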